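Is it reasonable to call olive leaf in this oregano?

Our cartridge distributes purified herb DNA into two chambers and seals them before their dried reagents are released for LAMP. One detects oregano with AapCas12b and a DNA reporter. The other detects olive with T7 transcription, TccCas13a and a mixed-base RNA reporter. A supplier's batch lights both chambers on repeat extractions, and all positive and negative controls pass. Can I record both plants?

Your chambers are sealed before the reagents are released, so AapCas12b cannot reach the RNA reporter. Yes, record both plants using your normal control-based thresholds.

The concern with these enzymes arises in a shared reaction, where activated AapCas12b can cut mixed-base RNA and imitate the second target. Reports on that are mixed, so if you ever merge the chambers, check whether oregano target alone lights the olive channel. Your present cartridge needs no extra test or different reporter, and the result supports olive DNA in that batch.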